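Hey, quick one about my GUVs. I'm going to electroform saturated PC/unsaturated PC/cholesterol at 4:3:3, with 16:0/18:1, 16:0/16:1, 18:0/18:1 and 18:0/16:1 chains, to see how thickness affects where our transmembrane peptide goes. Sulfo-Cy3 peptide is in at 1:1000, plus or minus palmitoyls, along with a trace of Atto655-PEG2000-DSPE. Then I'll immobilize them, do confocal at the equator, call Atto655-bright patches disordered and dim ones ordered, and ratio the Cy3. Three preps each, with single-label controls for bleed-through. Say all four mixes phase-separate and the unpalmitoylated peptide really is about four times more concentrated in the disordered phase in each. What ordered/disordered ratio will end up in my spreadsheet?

You'll most likely record about 4, when the true ordered/disordered ratio is about 0.25, because your phase labels will be swapped.

DSPE has two saturated 18-carbon chains, which pack well into the ordered phase. A bulky dye attached directly to the headgroup can push such a lipid into the disordered phase, but the long PEG2000 spacer holds Atto655 away from the membrane and lets the chains decide. So the bright patches should be the ordered ones. You'd then be dividing Cy3 in the truly disordered phase by Cy3 in the truly ordered phase, and concluding that the unpalmitoylated peptide likes order. Any shift towards order from palmitoylation would read backwards too.

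Your single-label controls and repeat preps won't reveal this, since the intensities themselves are fine. The probe's contrast may also vary with chain length, particularly in the thinner 16:0 ordered phases, so check each mix once with a disordered-phase marker such as FAST DiO. Where the two dyes light up opposite patches, call Atto655-bright ordered, and you should get about 0.25.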